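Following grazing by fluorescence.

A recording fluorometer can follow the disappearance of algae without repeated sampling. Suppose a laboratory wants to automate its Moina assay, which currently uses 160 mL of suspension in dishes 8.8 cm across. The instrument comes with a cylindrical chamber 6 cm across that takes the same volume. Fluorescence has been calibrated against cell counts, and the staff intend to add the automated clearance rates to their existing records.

Fit the instrument with a chamber that reproduces the original ratio of water depth to internal diameter. The dishes hold water 2.6 cm deep, giving r = 0.30, while the supplied chamber holds it 5.7 cm deep, giving about 0.94. Across such a change, expect animals to swim roughly a third more slowly and to clear less, probably because climbing and resting reduce encounters with food. A perfectly calibrated detector would faithfully record this lower grazing, even with normal oxygen and blanks.

For a chamber holding V millilitres, choose a diameter in centimetres of D = (4V/(πr))^(1/3) and fill it to a depth of rD. Keeping the original volume too is safest, since proportional scaling has not been directly tested.

Before merging records, run chamber and dishes together, with about six grazed and six grazer-free replicates each. Match animal size, stocking density, food and mixing. Compare V × ln(Cc/Cg)/(Nt), where Cc and Cg are final control and grazed densities for N animals after time t. If the narrow chamber is unavoidable, measure its effect this way, because the loss of speed is not a valid clearance correction.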